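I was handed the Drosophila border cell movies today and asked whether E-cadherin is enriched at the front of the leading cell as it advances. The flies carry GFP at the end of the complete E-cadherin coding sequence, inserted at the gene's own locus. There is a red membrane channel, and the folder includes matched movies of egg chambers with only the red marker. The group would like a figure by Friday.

First I need to establish where the fluorescent cadherin comes from, since that decides whether these movies are usable. It comes from the native gene under its own regulation, with no additional copy. I can analyze the full-length fusion as it stands.

I would worry if a transgene were piling cadherin on top of the normal supply. Excess intact protein can stall migration, and a non-adhesive version with a tail can act as a dominant negative, probably by tying up catenins. That is when a reporter stripped of both adhesion and tail is useful. Here there is no surplus, and the tagged molecules must do the cell's real adhesive work. Truncating them would destroy that function.

So I'll proceed normally. I'll check migration against the marker-only movies, as I would for any tag, then outline the leading cell in red and subtract background. I'll express front, middle and rear fluorescence as fractions of the total, treating pauses and advances separately. Friday's figure will show one summary per egg chamber for each phase.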